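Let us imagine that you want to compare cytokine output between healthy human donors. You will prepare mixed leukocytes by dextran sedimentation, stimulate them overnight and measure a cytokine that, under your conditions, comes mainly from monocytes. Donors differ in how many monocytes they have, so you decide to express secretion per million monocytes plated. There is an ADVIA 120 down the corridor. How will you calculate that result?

Look hard at the denominator. The analyser distinguishes a monocyte from a neutrophil by peroxidase signal, and your neutrophils will come out of dextran with that signal weakened. They have probably shed some myeloperoxidase, though the cause is unproven. Some will be counted as monocytes. Because neutrophils greatly outnumber monocytes, even a modest spillover swells your denominator considerably, and secretion per monocyte comes out too low. Nor can you count on the error being equal between donors.

So ask the machine only how many leukocytes you have. That number survives the mix-up. Before plating, make a cytospin of the same suspension, stain it with Pappenheim stain and identify the cells by eye. We recommend this from experience with isolated fractions, without comparative figures, and because your eye does not use peroxidase. Several hundred cells is the minimum, and for monocytes you should go well beyond it.

Now multiply the total concentration by the volume plated and by the slide's monocyte fraction. Express that in millions, and divide the amount of cytokine in the well by it.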